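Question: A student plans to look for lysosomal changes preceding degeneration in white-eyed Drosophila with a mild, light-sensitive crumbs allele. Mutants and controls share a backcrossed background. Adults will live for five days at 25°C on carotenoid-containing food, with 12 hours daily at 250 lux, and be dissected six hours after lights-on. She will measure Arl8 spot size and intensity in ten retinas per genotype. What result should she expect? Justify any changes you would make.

Model answer: Genetic background is the obvious worry in a comparison of two stocks, but backcrossing has dealt with that. More important is that she is seeking a conditional defect while supplying little of the condition. When a fault appears only as a system is put to work, a lightly worked mutant can pass for normal.

The early crumbs defect requires light and dietary vitamin A, probably because rhodopsin turnover burdens the degradative pathway. Her food supplies the vitamin, but 250 lux is about a tenth of the brightness known to work. She should expect little or no difference, and might wrongly decide that lysosomes are unaffected before degeneration. This is an inference, since the lowest effective intensity is unknown.

Although white eyes lack screening pigment, this assay calls for bright days, with the retina protected by dark nights. She should give 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. After five days, mutants should have larger, brighter Arl8 compartments, and this allele's retina stays intact for ten. Leaving those lamps on continuously would erase the difference, because controls then form clusters too.

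Before comparing genotypes, she should confirm intact mutant rhabdomeres with phalloidin and look for rows of Arl8 compartments near the rhabdomere bases in controls. If the controls have no rows and few clusters, she should suspect that the days are still too dim.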